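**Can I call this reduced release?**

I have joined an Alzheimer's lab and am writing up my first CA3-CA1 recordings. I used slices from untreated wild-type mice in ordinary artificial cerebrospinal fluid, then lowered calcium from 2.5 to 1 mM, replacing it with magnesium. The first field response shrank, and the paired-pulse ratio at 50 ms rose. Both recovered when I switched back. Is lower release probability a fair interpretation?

Yes. Extra caution applies when tissue is exposed to amyloid β or overproduces it, because release can then shift without the ratio moving. One unreplicated suggestion blames resting AMPA receptor desensitization, though findings on desensitization vary between labs. In such tissue, you would check for yourself with FM1-43 or pHluorin imaging.

Your slices are wild-type and received no peptide, so that concern does not arise. Lowering calcium is a standard way to reduce release, and a reversibly smaller response with a higher ratio fits. Report it as planned.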